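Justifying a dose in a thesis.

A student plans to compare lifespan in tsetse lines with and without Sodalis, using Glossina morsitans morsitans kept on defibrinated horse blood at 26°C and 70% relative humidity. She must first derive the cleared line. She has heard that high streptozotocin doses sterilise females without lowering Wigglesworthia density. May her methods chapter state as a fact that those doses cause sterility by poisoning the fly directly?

Most writers would begin by arguing from elimination: Wigglesworthia is still present at its normal density, so the drug must be acting on the fly. But qPCR counts genomes, and a symbiont could be impaired while keeping its genome copies. Direct toxicity is the likely explanation, and she should call it no more than that.

The effect itself can be stated firmly. At 2.5–20 µg/ml of blood, streptozotocin atrophies the ovaries and limits each female to one larva at most. Whichever explanation is right, she obtains the line for her lifespan work in the same way.

1. Add 0.5 µg/ml to every blood meal from emergence, feeding three days a week. This preserves fecundity. Doses between 0.5 and 2.5 µg/ml should not be assumed safe.
2. Mate females three to four days after emergence, and continue dosing while they reproduce.
3. Count larvae per surviving female against untreated controls through at least the second cycle, since a first deposition can be followed by sterility.
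4. Keep all pupae, separated by cycle, until screening shows which cohorts are cleared.
5. Test the offspring, rather than their mothers, for Sodalis by qPCR and microaerophilic culture, with untreated flies as positive controls.
6. Divide Wigglesworthia and Wolbachia genome copies each by host genome copies, and compare with age-matched controls.
7. Intercross cleared cohorts without antibiotic, and recheck the colony every two weeks.

She can describe this timetable as workable, without claiming that it is better than others. For the dose, she should write: "Streptozotocin was fed at 0.5 µg/ml because 2.5–20 µg/ml stops larval deposition after the first cycle despite normal Wigglesworthia density. This sterility probably reflects direct toxicity to the fly, although impaired symbiont function remains possible."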